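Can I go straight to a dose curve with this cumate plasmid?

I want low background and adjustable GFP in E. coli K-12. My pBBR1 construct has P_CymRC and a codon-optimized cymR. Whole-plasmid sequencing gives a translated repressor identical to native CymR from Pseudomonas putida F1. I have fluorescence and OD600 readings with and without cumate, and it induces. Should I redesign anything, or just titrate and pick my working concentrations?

Go ahead and titrate. A redesign is worthwhile when P_CymRC comes with the evolved repressor CymR^AM, whose S110G and A171V changes raise background and shorten the graded range on pBBR1. Your protein matches the native one, so it already has Ser110 and Ala171, and there is nothing to revert.

Run a solvent-only control and a series from a few micromolar to about 200 µM, adding higher doses if needed to reach saturation. Plot (fluorescence − blank fluorescence)/(OD600 − blank OD600), note the baseline and plateau, and choose concentrations along the rising portion.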